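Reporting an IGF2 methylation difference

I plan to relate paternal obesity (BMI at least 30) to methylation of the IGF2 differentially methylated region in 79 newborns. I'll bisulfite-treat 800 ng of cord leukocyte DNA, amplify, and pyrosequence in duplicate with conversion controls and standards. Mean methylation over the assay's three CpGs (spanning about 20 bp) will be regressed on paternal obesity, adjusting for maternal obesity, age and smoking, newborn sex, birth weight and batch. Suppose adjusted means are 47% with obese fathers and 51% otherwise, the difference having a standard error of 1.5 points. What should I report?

Let's put the numbers up first. We have 47% minus 51%, or four percentage points lower with obese fathers. Dividing by the standard error of 1.5 gives about 2.7, and with roughly 70 residual degrees of freedom we get a p value near 0.01 and a 95% interval from about one to seven points lower.

Now, could averaging three CpGs mislead us? If one site carried the whole effect, it would have to fall twelve points while its neighbours stayed still. If one moved upwards, the others would have to fall further to compensate. But these sites lie within about 20 bp in one imprinted region, where methylation is generally set and maintained together, so either pattern is unlikely. Even then, the mean would truly be lower, since opposing shifts dilute a difference and cannot manufacture one. We can glance at the individual values the pyrosequencer already supplies, but the mean is the sensible outcome.

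We might also wonder about cell mixture, because cord leukocyte proportions vary between babies. Let's try some rough, generous figures: a ten-point shift in one cell type's share, with that type differing from the rest by ten methylation points, moves our average by just one point. Imprinted methylation tends to be similar across blood lineages, so getting four points this way would take an implausibly large imbalance.

So we report that paternal obesity was associated with lower mean methylation across three CpGs of the IGF2 differentially methylated region in cord leukocytes from 79 newborns: 47% versus 51%, an adjusted difference of −4 percentage points (95% confidence interval about −7 to −1, p about 0.01). We give the number in each group and list the covariates, and we word it as an observational association, since we have not measured transmission through sperm or IGF2 expression.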